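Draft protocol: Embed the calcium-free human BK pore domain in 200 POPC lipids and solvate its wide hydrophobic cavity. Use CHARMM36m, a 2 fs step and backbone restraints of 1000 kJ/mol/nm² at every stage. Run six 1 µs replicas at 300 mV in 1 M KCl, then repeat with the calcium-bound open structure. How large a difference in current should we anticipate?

Comments: The protocol immobilises the walls of the space it is probing. Any response that requires those walls to move will be missing from the result.

Calcium-free BK stops ions when its inner helices approach one another, turning hydrophobic side chains inward and displacing water. As drafted, you may see almost no difference in current, because restraining the backbone can keep an otherwise non-conducting pore wet and apparently open. Once it is released, a roughly tenfold difference is plausible if the human pore behaves like that of Aplysia BK. For both structures:

1. Minimize, and keep the restraints for only about 50 ns of filling.
2. Remove all protein restraints and run at least 200 ns without voltage, until water count and helix distances plateau.
3. Run the six replicas unrestrained.
4. Look for both hydration and current well below the open control's, without requiring an empty cavity.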